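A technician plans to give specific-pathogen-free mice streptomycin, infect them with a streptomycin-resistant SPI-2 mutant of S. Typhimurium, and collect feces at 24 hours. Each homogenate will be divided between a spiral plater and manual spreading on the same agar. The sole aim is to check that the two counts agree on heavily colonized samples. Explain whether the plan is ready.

The preparation leaves a selected community behind, and such survivors can change a host's response without changing the newcomer's numbers. With this mutant, streptomycin can leave mice barely inflamed on day one, which is why early colitis experiments favour ampicillin and a strain resistant to it.

To mislead, however, that effect needs a question that depends on inflammation. This one concerns two counts of the same homogenate. It requires abundant Salmonella, which streptomycin permits, and the state of the donor's gut is identical for both methods. The plan is ready. The technician should keep streptomycin, plate the dilutions both ways, and compare the paired counts.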